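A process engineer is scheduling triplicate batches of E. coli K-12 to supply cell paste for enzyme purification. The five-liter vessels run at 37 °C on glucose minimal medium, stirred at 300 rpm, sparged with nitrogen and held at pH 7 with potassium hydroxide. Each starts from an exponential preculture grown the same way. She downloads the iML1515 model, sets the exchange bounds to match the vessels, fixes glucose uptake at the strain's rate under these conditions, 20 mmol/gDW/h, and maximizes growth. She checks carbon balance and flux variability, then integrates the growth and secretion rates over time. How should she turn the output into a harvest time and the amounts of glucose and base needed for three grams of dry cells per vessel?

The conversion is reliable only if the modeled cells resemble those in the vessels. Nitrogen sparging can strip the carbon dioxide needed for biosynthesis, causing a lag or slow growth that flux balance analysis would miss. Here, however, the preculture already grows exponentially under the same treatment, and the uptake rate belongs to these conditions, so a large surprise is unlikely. Which of the model's numbers were fitted under conditions unlike hers? Changing exchange bounds leaves the ATP maintenance terms at their aerobic calibration, and with little ATP per glucose they strongly influence predicted growth. That justifies suspicion, but the direction of the error had to be measured, and the data so far are limited. Fast anaerobic K-12 tends to need much less maintenance, so stock settings may underpredict growth by a third to a half and overstate glucose and base per gram.

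She should replace those terms, starting with growth-associated maintenance near zero and a constant cost near 20 mmol ATP/gDW/h. Results are mixed between labs, so she should check the new prediction against her preculture's growth rate and glucose use, and refit if they disagree.

With the corrected growth rate μ and inoculum X₀ in grams, harvest comes at ln(3/X₀)/μ hours. Glucose demand is 20(3 − X₀)/μ millimoles, and potassium hydroxide demand is the same expression with the corrected net proton export replacing 20.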